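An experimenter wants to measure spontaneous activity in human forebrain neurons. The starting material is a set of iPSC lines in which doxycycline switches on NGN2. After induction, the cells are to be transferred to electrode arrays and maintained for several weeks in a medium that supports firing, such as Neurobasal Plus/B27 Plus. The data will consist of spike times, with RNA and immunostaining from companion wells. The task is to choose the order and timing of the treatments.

A spike train shows that a cell became a neuron, but does not reveal its region. Region depends on signals received before and shortly after induction, and the schedule follows from this.

First, NGN2 supplies little forebrain identity, and inhibiting SMAD and WNT alongside it adds only a little. Patterning must therefore lead. Use 500 nM LDN193189 with 1 µM each of PD0325901 and IWP2, in E6 on the first day and N2B27 afterward. PAX6 RNA appears by four days, but allow six for robust protein. Confirm PAX6 and FOXG1 with scant SOX10, wash, and apply 2 µg/mL doxycycline for two days.

Second, and most importantly, that identity can still be redirected. Replating directly into Plus turns posterior genes up and TBR1 down without silencing the cells. Retinoids are a plausible but unproven explanation. Hence the first week must be spent in standard Neurobasal with vitamin A-free B27. Supplement it with maturation additives, doxycycline, 10 µM Y-27632 and 500 nM RO4929097. On 48-well arrays, place 30,000 cells in dilute Matrigel over PEI-coated electrodes. Renew 70% of this medium after two days. Five days after plating, treat for one hour with 1 µg/mL mitomycin C, then exchange fully for retinoid-free medium containing 100 nM RO4929097.

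Third, after a week Plus has little influence on gene expression but still promotes firing. Thus the switch belongs on day seven, followed by half-volume feeds every four to five days. Without astrocytes, expect activity to begin in the third week and peak by about the sixth, and allow seven for bursting.

Finally, because spikes cannot confirm the outcome, markers must. Two weeks after plating, FOXG1 and TBR1 should each label roughly 80% of cells, while HOXA1 and PRPH stay low. CUX1/2 and BRN2 also appear without patterning and cannot settle the question. Support comes from a few lines in one laboratory and is firmer for telencephalon than for cortex, so test each new line or medium with immediate, delayed and no exposure.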